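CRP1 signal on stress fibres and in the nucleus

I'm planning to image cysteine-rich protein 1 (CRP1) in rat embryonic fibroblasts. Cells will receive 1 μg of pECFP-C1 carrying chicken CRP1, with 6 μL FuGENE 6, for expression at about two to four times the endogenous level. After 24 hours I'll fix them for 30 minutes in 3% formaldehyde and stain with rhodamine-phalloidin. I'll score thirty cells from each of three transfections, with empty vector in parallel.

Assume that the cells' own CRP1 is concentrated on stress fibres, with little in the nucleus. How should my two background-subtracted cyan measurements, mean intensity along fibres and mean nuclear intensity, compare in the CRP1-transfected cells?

The cyan signal reports the fusion protein, so the comparison depends on whether it follows native CRP1. One concern is that ECFP, at about 27 kDa, is larger than CRP1 itself and could obstruct binding to actin or α-actinin. To reverse the result, however, the tag would have to abolish most fibre binding. It sits at the amino terminus on a short linker, and CRP1's LIM domains fold as independent modules, so major disruption is unlikely. Chicken and rat CRP1 are also similar enough for the same partners to be recognised.

Overexpression could instead fill the fibre sites and leave surplus protein to enter the nucleus, since a fusion of roughly 50 kDa is not strictly excluded by nuclear pores. Yet actin and α-actinin are abundant, and a two- to fourfold level is modest. Some extra diffuse and nuclear signal is plausible, especially in the brightest cells, but erasing the fibre enrichment would require substantial saturation or active nuclear retention. Nothing given suggests either.

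Measurement geometry also deserves attention. The nucleus is much thicker than a fibre, so widefield imaging collects more diffuse fluorescence there, and fibres passing above or below it can add signal. This can narrow the difference, but is readily limited by using confocal sections through each structure and defining fibres from the phalloidin channel.

Mean cyan intensity along stress fibres should therefore be clearly higher than mean nuclear intensity, with the nucleus weak but probably above zero. The exact ratio cannot be predicted from these details. Background should come from cell-free areas or untransfected cells, because empty pECFP-C1 expresses free ECFP. That control should show diffuse cytoplasmic and nuclear fluorescence without fibre enrichment, confirming that the fibre pattern comes from CRP1.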